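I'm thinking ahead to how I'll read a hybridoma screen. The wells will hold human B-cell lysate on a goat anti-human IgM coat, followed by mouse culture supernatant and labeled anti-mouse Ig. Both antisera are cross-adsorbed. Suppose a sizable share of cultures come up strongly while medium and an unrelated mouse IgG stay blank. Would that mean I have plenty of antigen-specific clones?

It might mean only that I have plenty of IgM secretors. They score positive throughout this kind of screen, adsorption notwithstanding, and neither of my blanks contains mouse IgM to show it. The capture serum may still recognize mouse IgM, or the IgM may just stick to things in the well. I can find my IgG binders either way.

I need an irrelevant mouse IgM beside the IgG, both at about supernatant concentration, taken through every step with and without lysate. If that IgM lights up, I'll screen in parallel with protein G-HRP. Those plates need F(ab')2 capture, or protein G will bind the goat coat. All IgM clones will vanish there, including any that really bind, so disappearance won't tell me about specificity.

I also want to keep the anti-mouse Ig readout, which is better across mouse subclasses. A culture positive only there could be an IgG that protein G sees poorly. I'll therefore isotype every hit, repeat it without lysate, and reserve specificity testing for the IgGs whose signal depends on lysate.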